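A hasty look at an Arabidopsis root can condemn a good plant line. A fluorescent sensor meant to move to membranes rich in a signalling lipid can stay in the cytosol even when that lipid soars, perhaps because native proteins outcompete it.

Yeast geneticists can similarly dismiss a good DNA-cutting enzyme by counting dead cells. Fission yeast cut near a dispensable chromosome tip can acquire a new end and live. Both tests await a consequence that the real event need not produce.

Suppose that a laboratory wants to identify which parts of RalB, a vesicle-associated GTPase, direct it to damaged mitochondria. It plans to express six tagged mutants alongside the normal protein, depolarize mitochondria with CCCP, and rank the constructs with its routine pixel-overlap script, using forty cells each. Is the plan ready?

Here the event is arrival, and the awaited consequence, like sensor movement or death, is coincidence of two colours. After CCCP, Ral tends to form spots beside mitochondria. Fully competent mutants could therefore look defective.

The plan needs a pilot first. Trace intensity across mitochondria, with and without drug. If the colours peak in different places, score every construct by proximity, using an index that credits both colours for sharing a small image window. Fix the window size on pilot controls before ranking mutants. Avoid dividing by a surrounding background ring, which collects the recruited protein and can turn a gain into an apparent loss.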